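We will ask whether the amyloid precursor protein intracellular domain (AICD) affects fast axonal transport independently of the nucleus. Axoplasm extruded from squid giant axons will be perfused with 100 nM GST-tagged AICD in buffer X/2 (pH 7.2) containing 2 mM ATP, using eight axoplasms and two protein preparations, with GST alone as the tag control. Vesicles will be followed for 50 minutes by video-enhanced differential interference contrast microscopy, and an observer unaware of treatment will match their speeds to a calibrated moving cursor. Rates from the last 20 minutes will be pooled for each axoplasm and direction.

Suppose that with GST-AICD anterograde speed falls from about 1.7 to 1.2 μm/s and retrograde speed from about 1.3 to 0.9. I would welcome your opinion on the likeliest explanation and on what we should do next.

Both speeds fall by about 30%, so a general decline of the preparation deserves consideration. Rundown would have to remove nearly a third of the velocity within 30 to 50 minutes. Extruded squid axoplasm in buffer X/2 with millimolar ATP normally sustains transport for well over an hour, and 2 mM ATP is far above the concentration needed for half-maximal motor speed. Rundown of this size is therefore unlikely, and it would be equally visible with GST alone.

Something carried in with the protein, such as storage buffer or a bacterial contaminant, could also slow both motors. At 100 nM protein, carryover should be small unless the stock is unusually dilute. Agreement between the two preparations, with no effect from similarly purified GST, would leave little room for this explanation.

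Provided the GST axoplasms stay near their starting speeds, as expected, the likeliest explanation is that AICD inhibits transport in both directions through a local mechanism that needs no nucleus. An effect at 100 nM is more suggestive of signalling, such as kinase activation that modifies the motors, than of simply soaking up motor protein, although the speeds alone do not establish this.

The next step is to map the effect with a dose series and a YENPTY mutant or deletion, including tag-free AICD to show whether GST dimerisation contributes. Co-perfusion with inhibitors of JNK, p38 or CK2, each also tested alone, can then identify the pathway, with rescue followed up by measuring kinase activation and motor phosphorylation.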